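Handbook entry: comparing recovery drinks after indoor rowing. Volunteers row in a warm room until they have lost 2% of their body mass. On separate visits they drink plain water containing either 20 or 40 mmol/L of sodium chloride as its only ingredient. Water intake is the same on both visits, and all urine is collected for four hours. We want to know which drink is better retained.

Use the ordinary urine calculation. After hard exercise, concentrated milk drinks can leave unabsorbed carbohydrate in the bowel, raising stool losses enough to cancel a urine saving. These drinks are only dilute salt water, so that cause is absent and stool collection is unnecessary.

1. Total each visit's urine over the same four hours, so that the visits are comparable.
2. Calculate retention = (intake − urine)/intake, because urine is the loss these drinks should change.
3. Compare the drinks within each rower, since people differ in their usual urine output.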